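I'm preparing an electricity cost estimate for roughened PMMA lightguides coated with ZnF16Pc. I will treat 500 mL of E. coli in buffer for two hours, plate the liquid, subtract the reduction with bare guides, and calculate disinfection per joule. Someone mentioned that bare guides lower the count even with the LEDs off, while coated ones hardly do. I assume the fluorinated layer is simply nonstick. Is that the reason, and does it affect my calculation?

The effect is real, and it would inflate your cost estimate. Expect bare guides to lose roughly half the viable count over two hours, lit or not. With coated guides, the count stays nearly level until you switch on. Your subtraction would remove about 0.3 log that belongs to the treatment.

Your explanation is plausible: cells may well cling to rough PMMA and be kept off by the hydrophobic layer. But the coating procedure's solvent and rinses could also be cleaning or changing the plastic. You need the same baseline in either case.

1. Set up four conditions: coated lit, coated dark, bare lit and bare dark. Run each at least three times for the whole two hours, with matching volume and mixing.
2. Plate the liquid at the beginning and end. Calculate L = log10(initial count/final count), and average within each condition.
3. Compare the dark values. If they differ as expected, use coated dark as the baseline and report bare dark on its own. This choice matters most.
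4. Calculate the light-only effect, A = L(bare lit) − L(bare dark).
5. Calculate the sensitizer's effect, S = L(coated lit) − L(coated dark) − A. If the coated dark loss and A are both negligible, it is reasonable simply to quote L(coated lit), with the controls alongside.
6. Measure electrical power P at the wall, in watts. The energy used is E = P × 7,200 joules, and disinfection per joule is S/E for your 500 mL batch.
7. Convert to kWh per cubic metre per log as (E/3,600,000)/(0.0005 × S), then multiply by your tariff.

Cost varies as 1/S, so if the true effect were one log, cutting it to 0.7 would raise your estimate by about 40%. Build the budget on S, and leave the bare guides' dark loss out of the subtraction.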